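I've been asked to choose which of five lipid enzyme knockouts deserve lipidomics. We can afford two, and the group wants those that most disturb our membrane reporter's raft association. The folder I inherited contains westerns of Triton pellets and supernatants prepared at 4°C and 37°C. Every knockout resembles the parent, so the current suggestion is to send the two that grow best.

These bands come from conditions where even weak association survives (cold) or even strong association fails (warm). They could hide our best candidates, so I can't rank anything yet.

I'll extract the parent at several intermediate temperatures, starting with 20°C as a lightly tested guess, and find where the reporter begins dissolving. With that temperature and the timing fixed, I'll run every line in biological triplicate and compare pellet/soluble ratios against the parent by Welch's t-test. The two with the largest convincing decreases, if any, go for lipidomics.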